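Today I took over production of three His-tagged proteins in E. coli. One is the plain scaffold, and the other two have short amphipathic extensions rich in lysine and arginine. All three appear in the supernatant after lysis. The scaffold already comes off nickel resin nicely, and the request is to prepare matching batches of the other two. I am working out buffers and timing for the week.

The charged extensions are what matter here. Such fusions can be fully soluble and still slip into the flow-through and wash, possibly because the His tag is inaccessible. Copying the scaffold's quick protocol, even with nuclease added, could waste much of my target.

My key change comes before clarification: add sarkosyl to 0.2% and leave the whole lysate mixing gently at room temperature for 15–18 hours. I'm tempted by the cold room, but colder or shorter treatments are unvalidated. My base buffer will be 40 mM Tris pH 8.0 with 500 mM NaCl, plus EDTA-free inhibitors for lysis. Next morning I spin, filter, load and wash, then run a gradient into base buffer containing 500 mM imidazole and 0.2% sarkosyl. Dialysis removes the detergent.

I expect better capture of folded protein, though support comes from only a handful of scaffolds. I'll split the first lysate, treat half, and compare yields as eluted protein times fractional purity. I also need to check activity, aggregation and clipping. The plain scaffold can keep its protocol.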